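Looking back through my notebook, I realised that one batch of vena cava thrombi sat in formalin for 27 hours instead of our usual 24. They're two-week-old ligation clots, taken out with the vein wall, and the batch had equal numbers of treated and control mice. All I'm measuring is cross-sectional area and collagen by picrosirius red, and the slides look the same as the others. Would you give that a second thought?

No, 27 hours instead of 24 is well within normal fixation for tissue that size, and it won't meaningfully affect cross-sectional area or picrosirius red staining. Treated and control mice were equally represented, too, so any tiny effect would fall on both groups. Leave the actual time in your notebook, write "24 to 27 hours" in the methods, and analyse the batch with the rest.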